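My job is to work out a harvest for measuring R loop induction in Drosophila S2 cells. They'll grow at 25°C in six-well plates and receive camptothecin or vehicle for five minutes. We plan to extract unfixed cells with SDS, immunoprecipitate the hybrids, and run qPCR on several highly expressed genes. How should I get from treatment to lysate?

I'll be counting only what withstands the preparation. Harsh steps take away the most easily dislodged material, and the remainder can look entirely healthy. That's probably why fish retinas processed for RNA labelling yield too few cones despite clean staining.

What would come away here? In human cancer cells, it's the hybrids near drug-trapped topoisomerase I. Immediate SDS lysis makes the enzyme's nicks permanent, which appears to destabilise those hybrids. Fly topoisomerase is trapped in the same way, so I suspect I could mistake a real response for none, though I haven't established that.

I'll wash out the drug and allow resealing before lysis, starting with 15 minutes in fresh medium at 25°C. Alongside, I'll lyse treated and vehicle wells immediately. If I'm right, recovery should increase the treated-to-vehicle ratio. The timing may differ in these cooler cultures, so I'll also measure cleavage complexes at several intervals and use the earliest at which they approach baseline.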